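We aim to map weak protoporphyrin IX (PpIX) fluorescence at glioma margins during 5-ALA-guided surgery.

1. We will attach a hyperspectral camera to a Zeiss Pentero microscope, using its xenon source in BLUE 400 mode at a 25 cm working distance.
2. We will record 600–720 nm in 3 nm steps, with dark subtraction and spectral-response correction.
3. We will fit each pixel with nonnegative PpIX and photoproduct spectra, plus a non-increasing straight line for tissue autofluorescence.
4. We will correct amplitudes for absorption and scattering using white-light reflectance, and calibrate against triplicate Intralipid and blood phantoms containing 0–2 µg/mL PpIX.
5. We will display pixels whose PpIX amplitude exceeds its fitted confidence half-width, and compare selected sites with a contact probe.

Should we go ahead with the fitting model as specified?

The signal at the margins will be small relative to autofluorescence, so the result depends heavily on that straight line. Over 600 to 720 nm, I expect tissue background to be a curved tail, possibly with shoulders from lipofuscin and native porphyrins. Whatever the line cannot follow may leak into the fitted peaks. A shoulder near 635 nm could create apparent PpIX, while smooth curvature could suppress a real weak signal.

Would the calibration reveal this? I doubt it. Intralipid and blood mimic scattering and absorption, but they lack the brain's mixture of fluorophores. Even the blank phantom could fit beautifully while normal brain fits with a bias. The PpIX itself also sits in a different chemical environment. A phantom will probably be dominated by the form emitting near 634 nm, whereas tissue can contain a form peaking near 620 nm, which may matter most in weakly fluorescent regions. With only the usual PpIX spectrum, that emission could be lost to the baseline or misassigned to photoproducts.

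Before adding tissue components, though, I should ask whether the background is all fluorescence. BLUE 400 makes its blue light by filtering a xenon lamp, which also emits strongly in the red. Fluorescence is so faint that even slight leakage, reflected from tissue, could outweigh it. Blood absorbs less toward 720 nm, so that reflected light could well rise across the window. Dark subtraction and response correction would leave it in place. A line forbidden to rise would then push the mismatch into the fluorophore amplitudes and residuals, widening the intervals just where we need to detect weak PpIX.

I would not go ahead as specified. I would keep the PpIX and photoproduct amplitudes nonnegative but let the background slope take either sign at each pixel, since the balance of leakage and autofluorescence will vary across the field.

Imaging a nonfluorescent white standard in BLUE 400 at 25 cm will show any leakage directly. I would add curvature or a 620 nm component only if tissue residuals still show that structure once the slope is free.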